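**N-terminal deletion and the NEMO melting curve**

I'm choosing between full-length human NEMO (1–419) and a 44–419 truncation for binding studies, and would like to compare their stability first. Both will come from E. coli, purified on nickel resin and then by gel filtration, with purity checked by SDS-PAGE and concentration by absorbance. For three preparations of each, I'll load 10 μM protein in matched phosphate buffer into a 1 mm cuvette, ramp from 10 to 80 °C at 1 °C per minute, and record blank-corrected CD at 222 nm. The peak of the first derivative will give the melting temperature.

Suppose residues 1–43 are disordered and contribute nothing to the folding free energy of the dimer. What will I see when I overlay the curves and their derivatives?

Reading a melting temperature from a derivative peak works best for compact proteins that unfold in one cooperative step. NEMO is an elongated dimer of several coiled-coil segments, which can fray and melt over different ranges. Its derivative may therefore be broad or have shoulders, and noise could move the maximum of a flat peak by a few degrees. However, both constructs contain the same folded segments, so this limits precision without creating a real difference between them.

The comparison also relies on matched concentrations, since dimer stability can depend on concentration. The deletion removes Trp6 and substantially lowers the extinction coefficient. Using the full-length coefficient for both would overload the truncation by roughly 60%, inflating its signal and possibly raising its midpoint slightly. Construct-specific coefficients, including any tags, remove that problem.

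The tail itself contributes little at 222 nm. Disordered residues give a weak, gently sloping signal, which is minor beside that of hundreds of helical residues and produces no melting peak.

The curves should therefore have essentially the same shape, with derivatives peaking at the same temperature within preparation scatter and sharing any shoulders. At equal molarity, the raw traces should nearly superimpose, apart from a small baseline offset. Expressed as mean residue ellipticity, the truncation's transition and derivative will be roughly 11% larger (419/376), because the same helix is averaged over fewer residues. Scaling each transition to its own amplitude should remove that difference. The shared midpoint is best reported as an apparent melting temperature at 10 μM.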